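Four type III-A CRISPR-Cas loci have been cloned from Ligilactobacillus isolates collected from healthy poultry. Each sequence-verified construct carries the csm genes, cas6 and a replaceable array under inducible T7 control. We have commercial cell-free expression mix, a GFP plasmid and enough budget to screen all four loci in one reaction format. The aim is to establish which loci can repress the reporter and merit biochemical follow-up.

All plasmids will be added together at time zero. Letting the effector assemble first seems more sensitive, and it does strengthen Cascade repression, but it can abolish detectable Csm repression. Using that format alone could lead us to discard functional loci. The cause is unknown, and the evidence covers only a narrow set of systems and conditions, so this schedule is a starting default.

1. Each locus will receive several guides complementary to early parts of the GFP transcript, because a late site may give no repression even with an active complex. We will exclude anti-tags, the target flanks that pair with the crRNA tag and prevent Cas10 activation. These design preferences are provisional.
2. Each locus will have a nontargeting guide for normalization and a template-strand guide to check RNA specificity.
3. Reactions will contain 1 nM Csm-Cas6-array plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG in 12 µL.
4. We will transfer two 5 µL portions to wells, begin reading at once, and record for 16 hours at 29°C.
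5. The outcome will be endpoint (targeting − blank)/(nontargeting − blank), with mix alone serving as the blank. Duplicate wells will be averaged, and conditions will be compared across three independent experiments using Welch's t-test. Template-strand values should remain close to one.

Loci with reproducible, strand-specific repression will advance. The others will be classed as inconclusive and retested at other early sites. We may also express a mature crRNA to bypass Cas6, although its benefit is unproven. Pre-expression will be adopted later only if a working guide supports it when tested on both schedules, each with its own nontargeting control.

We will not interpret repression as proof of activity in the original isolates, or use it to distinguish RNA cleavage from DNA cleavage by Cas10.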